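Rising sulfur on a thiol-treated chitosan film is easily misread as better grafting. At high thiol concentrations, however, much of it is bound to the gold support, probably because thiol displaces the film. Choosing the largest total then selects a damaged coating.

Rising nitrite in a dilute benzene-degrading culture is just as easily misread as benzene consumption. It can appear before any benzene disappears, probably as other microbes use vitamins. Both readings pool the intended process with another.

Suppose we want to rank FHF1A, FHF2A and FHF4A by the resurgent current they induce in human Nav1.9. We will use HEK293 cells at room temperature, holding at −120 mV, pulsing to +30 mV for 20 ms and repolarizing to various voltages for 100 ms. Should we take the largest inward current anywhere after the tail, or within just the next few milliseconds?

The wider search also takes in a second process. Corresponding to gold-bound sulfur and early nitrite is an FHF-independent current, probably window current, which grows for tens of milliseconds without decaying. It could flatter the weakest FHF and distort the ranking. Unlike the misleading nitrite, it arrives after the signal we want.

Choose the short interval, because Nav1.9 resurgence peaks at about 2 ms. Set its limits using FHF-free cells, beginning at 4 ms, or sooner if their tails allow. Divide the leak-subtracted maximum by peak transient current near −30 mV. Keep the late current as a separate result, neither counted as resurgence nor deducted from it.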